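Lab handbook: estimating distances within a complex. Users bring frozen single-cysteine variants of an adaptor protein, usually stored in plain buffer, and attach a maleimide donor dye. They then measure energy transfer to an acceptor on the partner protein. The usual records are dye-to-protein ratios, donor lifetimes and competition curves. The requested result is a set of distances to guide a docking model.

A hasty model may assign distances to the wrong residues, because dye on lysines can still give reversible energy transfer.

1. Confirm monomer on a nonreducing gel before labeling, since cysteine dimers can survive TCEP. Start with 10 mM DTT for 30 minutes.
2. Desalt thoroughly, because DTT consumes maleimide.
3. Label immediately with fivefold dye for two hours at room temperature, pH 7.4, because prolonged reactions modify amines.
4. Map tryptic peptides by tandem mass spectrometry, since dye ratios cannot establish position. Calculate distances only for probes labeled solely at cysteine.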